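Forearm desaturation rates depend on the NIRS device

During arterial occlusion of the resting forearm, tissue oxygen saturation falls about half as fast on hDOS, a time-domain near-infrared spectroscopy (NIRS) system, as on the continuous-wave INVOS 5100C, although baselines differ by only a few points. Recovery is slower too. Borrowing the continuous-wave rate therefore overestimates the fall roughly twofold, and an occlusion timed to reach 40% saturation would end well above it.

One possible explanation, not yet established, is that the continuous-wave algorithm's scattering assumptions bias its readings. Alternatively, skin and fat may dilute the muscle signal in the time-domain fit. Which device is more accurate isn't established.

Take reference values from a matching instrument, probe geometry and muscle. For hDOS on healthy brachioradialis, with 2.5 cm source-detector separation and about 4 mm of fat, expect a baseline near 70%, an initial fall of about 4 percentage points per minute and recovery at about 1 point per second. Keep to one muscle, since rates can differ between sites.

A workable protocol is a fixed 3-minute occlusion at 50 mmHg above systolic pressure. If that initial slope persists, expect a minimum near 60%. Fixed timing isn't shown to be better than a saturation target, and may make recovery rates more variable.

To borrow another setup's values, first run this occlusion in a few volunteers, confirming that the finger pulse disappears. Compare your first-minute slope, minimum and recovery rate with the reference values, ideally remeasured with the reference device on the same muscle 30 minutes later. Keep those that agree within the scatter between volunteers. Otherwise, use your own, with a fixed duration or piloted target. This reveals a large mismatch but not its cause.

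Before pooling devices, plot their difference against their mean throughout the test. A small average difference can hide saturation-dependent disagreement that no constant offset corrects. Look for clipping too, since this INVOS reads only from 15% to 95%.

The gap is known for this device pair on the brachioradialis and palmaris longus of healthy young adults. Overshoot area shows no clear difference, but clipping makes that comparison unreliable. The hDOS fall is similarly slow in intensive care patients. The gap is not established for patients, other setups, other sites or exercise.

Expecting about 11 points per minute remains right for that INVOS on healthy young forearms. If you only need the pattern of fall and recovery, or are retesting the same people with one device, site and protocol, proceed without correction. Groups differing in fat or scattering may not compare fairly. If your design depends on a rate or threshold, use matching values or pilot it first.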